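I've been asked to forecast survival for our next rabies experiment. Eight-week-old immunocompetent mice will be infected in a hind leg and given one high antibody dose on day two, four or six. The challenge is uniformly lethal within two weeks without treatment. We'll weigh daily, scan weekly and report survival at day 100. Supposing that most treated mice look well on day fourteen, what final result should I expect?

Most people would ask whether the challenge is too weak, but it kills every untreated mouse. My difficulty is that I'd be predicting a distant outcome from a period when a temporary treatment is still strong. Anything that holds back growth without ending it gives the same early picture as lasting control, so that picture hardly separates them.

On day fourteen, plenty of antibody should remain. Day 100 may depend on whether the mouse's own immunity has taken over. Carrying the early count forward would make my forecast too high if it hasn't.

I'll predict that most mice dosed on day two or four survive, and few dosed on day six. That comes from how rabies usually behaves, and the order isn't guaranteed: labs disagree, and slight evidence points the other way. I won't raise those estimates much for clear scans or for outliving controls, because a single dose can simply postpone illness. Virus may surge two to three weeks after the injection, and normal mice can die five to ten weeks after infection. To check the forecast, I'll keep scanning every survivor through day 100 and tally each dosing day separately.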